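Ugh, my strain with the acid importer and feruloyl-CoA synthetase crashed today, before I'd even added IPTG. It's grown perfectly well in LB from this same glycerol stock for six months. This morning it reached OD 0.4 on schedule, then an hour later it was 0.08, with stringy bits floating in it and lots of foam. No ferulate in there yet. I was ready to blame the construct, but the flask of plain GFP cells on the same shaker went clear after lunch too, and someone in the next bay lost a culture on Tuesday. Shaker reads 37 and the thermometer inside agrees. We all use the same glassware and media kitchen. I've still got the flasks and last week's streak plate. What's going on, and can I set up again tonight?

That's almost certainly phage. The strings and foam are DNA and protein from lysed cells, and three lost cultures suggest it's spreading. I'd spend tonight cleaning.

Save a sealed millilitre of lysate, autoclave the flasks with their contents, and warn the neighbours and media kitchen. Clean the shaker, bench and pipettes with Virkon or fresh 10% bleach, rinsing metal afterwards, as ethanol is unreliable. Discard opened media and last week's plate.

To confirm, spot dilutions of filtered lysate on a soft agar lawn and look for plaques overnight.

Your glycerol stock is probably fine. Streak it in an unaffected lab, then restart with fresh medium, disposable flasks and another shaker. If lysis returns, try a tonA (fhuA) host, testing it against your lysate first because it resists only some phages.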